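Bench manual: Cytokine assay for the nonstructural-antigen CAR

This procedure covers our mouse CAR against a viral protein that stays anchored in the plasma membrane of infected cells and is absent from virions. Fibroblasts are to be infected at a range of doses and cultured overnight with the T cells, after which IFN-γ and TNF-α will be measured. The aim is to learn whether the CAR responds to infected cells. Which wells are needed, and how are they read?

1. Note where the antigen is. When a CAR's target is also on virus particles, free virus may trigger cytokines, as murine cytomegalovirus does with the glycoprotein B CAR M11 in vitro. This CAR's target is absent from virions, so the standard coculture is appropriate.
2. Plate equal numbers of fibroblasts for every infection dose, and include uninfected wells. These reveal any response to the fibroblasts themselves.
3. Add equal numbers of specific-CAR, irrelevant-CAR or non-transduced T cells across the series. The latter two reveal any activation by the infected culture that does not depend on the CAR's specificity.
4. Include T cells in medium alone and with 1 μg/mL anti-CD3 and anti-CD28. These give the baseline and confirm that each population can secrete cytokine.
5. Harvest all wells at the same time, so that accumulated cytokine is comparable between doses.
6. Compare the curves. If cytokines rise with infection dose only for the specific CAR, and uninfected wells stay at baseline, report an antigen-specific response to infected cells.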